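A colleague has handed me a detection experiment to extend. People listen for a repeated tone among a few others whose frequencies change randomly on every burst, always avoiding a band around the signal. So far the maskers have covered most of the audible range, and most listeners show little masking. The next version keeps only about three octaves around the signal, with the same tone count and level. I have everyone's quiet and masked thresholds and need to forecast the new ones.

Most people would first calculate 10 log10(old width/new width), using octaves outside the protected band, and get a few decibels. That misses the loss of easy segregation when every tone lies near the signal.

I will set staircases for a rise of roughly 20 dB, expecting my best listeners to worsen most. For individual forecasts, I will measure thresholds with the masker tones within a third of an octave of the signal, preserving count, level and timing. Since the planning figure has limited support, I will check it by interleaving both ranges.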